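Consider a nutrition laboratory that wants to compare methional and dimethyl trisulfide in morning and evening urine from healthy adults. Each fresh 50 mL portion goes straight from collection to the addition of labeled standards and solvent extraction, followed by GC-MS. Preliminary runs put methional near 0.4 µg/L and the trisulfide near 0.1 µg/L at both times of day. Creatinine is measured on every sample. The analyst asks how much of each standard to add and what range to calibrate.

You may remember that these two compounds can catch an analyst out. When urine is incubated with Helix pomatia glucuronidase/sulfatase, both can rise tenfold or more, although neither has an obvious site for conjugation. Digested samples therefore need their own standard mixture, sized from measured release.

Now look at what happens to this urine. It goes straight from collection to extraction. There is no enzyme treatment, and the preliminary values describe the very material being analyzed. We can size the spikes in the ordinary way.

First, multiply the expected concentration by the aliquot volume. A microgram per liter is a nanogram per milliliter, so methional needs 0.4 times 50, or 20 ng of labeled standard. The trisulfide needs 0.1 times 50, or 5 ng. One mixture serves both morning and evening samples. Multiplying by a release factor here would swamp the analytes with standard and push their ratios below the curve.

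Second, prepare calibration mixtures with analyte-to-standard ratios from 1:5 to 5:1. With our spikes, that covers 0.08 to 2 µg/L for methional and 0.02 to 0.5 µg/L for the trisulfide.

Third, add the standards to the urine, stir with dichloromethane for 30 minutes, and isolate the volatiles by solvent-assisted flavor evaporation. Run the extracts and check that nothing coelutes with the analytes or their standards.

Fourth, try several individual urines before committing to the whole series. People differ widely, so adjust the spikes toward 1:1 and collect enough urine to repeat any sample that falls outside the range.

Finally, read each amount ratio from the curve, multiply by the spike, and divide by the urine volume. Normalize to creatinine, and compare each person's morning value with their evening value. The usual procedure is all this job requires.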